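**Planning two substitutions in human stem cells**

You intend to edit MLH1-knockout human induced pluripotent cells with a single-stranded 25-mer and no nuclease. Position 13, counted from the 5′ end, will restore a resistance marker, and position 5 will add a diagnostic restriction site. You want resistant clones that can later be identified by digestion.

Watch for resistant clones lacking the site. If these cells cut the oligo internally, as repair-deficient mouse embryonic stem cells do, most will lose it despite any end cap. Try phosphorothioates at linkages 5–6, 6–7 and 7–8, with a locked nucleic acid at position 13. In the mouse cells, retention then climbs from about a tenth to nine tenths. Compare oligos with and without those linkages, counting colonies per cell plated and sequencing about 20 apiece. Keep the plain design if the site survives, and change over if protection clearly improves retention with enough clones.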